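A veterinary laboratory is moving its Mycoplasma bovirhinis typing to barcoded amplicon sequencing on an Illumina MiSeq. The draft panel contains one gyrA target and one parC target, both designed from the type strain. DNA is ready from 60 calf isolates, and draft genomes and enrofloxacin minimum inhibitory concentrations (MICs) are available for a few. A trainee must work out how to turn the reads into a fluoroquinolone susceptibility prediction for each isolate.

**1. The usual approach is to call variants in these two amplicons, but it misses mutants at any read depth. Why?**

The instrument reads only what the primers amplify. Many field isolates carry parC′, a homolog roughly three-quarters identical to ParC as a protein, usually alongside ordinary parC. The Ser80 substitution associated with low susceptibility often lies only in parC′, while parC gives convincing wild-type reads. Where the homolog is common, expect to miss about half of the mutants.

**2. How should the panel be rebuilt?**

Search the field genomes with ParC using tblastn and genetic code 4. Keep divergent hits and distinguish them from GyrA. If parC′ does not appear, sequence the genome of an isolate with a high MIC but wild-type or unamplifiable parC.

Design separate pairs for gyrA, parC and parC′, covering GyrA codons 70–90 and ParC codons 67–87 in Escherichia coli numbering. Products near 450 bp suit paired 300-base reads. Place primer 3′ ends at flanking differences between the homologs, and verify the products from an isolate carrying both.

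Run all three reactions on every isolate before barcoding. Use cloned cultures, because mixtures can combine different strains' mutations and parC′ primers can amplify M. verecundum. Analyze each product against its own reference. One missing homolog is plausible with working controls, but losing both invalidates the test.

**3. How should the calls be made and checked?**

Predict low susceptibility when a GyrA Ser83 change accompanies a Ser80 change in either homolog. GyrA changes alone are too common to discriminate. Predict higher susceptibility only if every ParC homolog present is wild type, and measure MICs for other combinations.

The role of parC′ rests on association in Japanese isolates, so check local MICs, including parC′-only mutants and predicted susceptible isolates. Expect slight overlap, and investigate unexplained high values for a missed copy. The calls predict MIC groups rather than cure.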